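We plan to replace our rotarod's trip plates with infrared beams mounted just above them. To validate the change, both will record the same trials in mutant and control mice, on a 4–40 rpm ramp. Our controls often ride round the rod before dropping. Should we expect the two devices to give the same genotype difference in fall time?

The riding catches the eye, because a score that collects something extra favours whichever group supplies more of it. Fall time includes clinging as well as walking, so your controls could look better coordinated merely by holding on.

That misleads only when you interpret the time as a particular ability, though. You're asking whether two detectors agree about the same fall. Every second of clinging is added to both readings and cancels when you subtract them.

So expect essentially the same genotype difference, if both devices work properly. Record falls as usual, plot beam time minus plate time for each trial, and look for offsets or missed detections. This comparison needs no rotation scoring.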